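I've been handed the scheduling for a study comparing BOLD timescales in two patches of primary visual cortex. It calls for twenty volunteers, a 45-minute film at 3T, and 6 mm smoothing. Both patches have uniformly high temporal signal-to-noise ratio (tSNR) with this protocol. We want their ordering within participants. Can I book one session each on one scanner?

Comparing places by a correlation makes me ask whether one is recorded worse, because unequal noise can pose as unequal biology. Microscopists meet this when a sparsely detected protein correlates poorly with its neighbour, probably through noise alone.

The fMRI version arises near the sinuses, where low-tSNR ventromedial prefrontal voxels can look misleadingly slow. Findings vary among labs, so there I'd check decay against tSNR, adjust, and book an independent acquisition.

But that problem requires poor signal, and both my patches have equally good signal, far from the sinuses. This is the sort of cortex used as the dependable reference. I'll book single sessions, fit the decays as usual, and compare patches within each person.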